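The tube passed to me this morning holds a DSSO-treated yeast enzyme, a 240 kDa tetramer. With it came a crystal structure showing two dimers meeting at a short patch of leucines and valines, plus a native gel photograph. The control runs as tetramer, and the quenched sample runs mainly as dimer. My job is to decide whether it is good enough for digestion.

That patch is tiny and has no lysines. I would expect few links across it even from a successful reaction, so raising the dose is pointless. Such a contact could also hold in buffer after modification and give way only during electrophoresis. Before discarding anything, I will compare equal concentrations of control and treated enzyme by size exclusion, in physiological buffer, on one column resolving 120, 240 and 480 kDa. Whatever elutes cleanly at the control's position gets digested. I will reject the batch only if that leaves too little.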